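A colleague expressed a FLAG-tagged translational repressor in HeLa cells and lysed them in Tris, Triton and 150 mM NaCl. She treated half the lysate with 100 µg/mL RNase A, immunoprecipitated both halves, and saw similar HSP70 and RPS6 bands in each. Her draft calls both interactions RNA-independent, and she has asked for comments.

The single salt concentration is the weak point. At 150 mM NaCl, densely packed mRNPs can keep their RNA bridges despite this much enzyme, so her bands fit either explanation. She should add digestions at 450 and 600 mM, with a mock digestion for every condition, and normalize each partner to recovered bait. Enzyme-dependent loss at raised salt would reveal protected RNA and overturn her conclusion. Loss in the mock tube would call for an intermediate concentration. Nobody knows how common such protection is, but her claim should wait for this check.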